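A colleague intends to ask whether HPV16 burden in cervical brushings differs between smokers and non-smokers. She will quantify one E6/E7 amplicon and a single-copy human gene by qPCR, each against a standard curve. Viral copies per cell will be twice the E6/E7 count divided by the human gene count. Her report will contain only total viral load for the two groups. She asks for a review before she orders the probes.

One viral target is enough for this purpose. Relying on a single region causes trouble when it is used to judge whether the whole genome is intact. Integration breakpoints vary, so that question calls for coverage from E1 to L1, with each region compared with E6/E7. Your endpoint is total load, and you draw no conclusion about physical state. E6/E7 is usually retained in both integrated and episomal virus, so it counts the copies you want in either form. Order the two probes and calculate copies per cell as you propose.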